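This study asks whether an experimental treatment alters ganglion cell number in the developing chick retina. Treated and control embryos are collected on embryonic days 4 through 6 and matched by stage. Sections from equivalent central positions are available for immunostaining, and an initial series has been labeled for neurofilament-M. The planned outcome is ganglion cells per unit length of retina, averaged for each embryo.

The collection ages determine our marker. This early, neurofilament-M and RA4 label precursors of every neuronal class, and neither migratory form nor vitreal placement separates out ganglion cells. The initial series will therefore describe only mixed young neurons and precursors.

Our primary estimate will be Islet1-positive, Prox1-negative nuclei, counted across the full retinal thickness. Because the earliest cholinergic amacrine cells share that profile, we will omit choline acetyltransferase-positive cells in all day 6 samples, and in younger samples if treatment advances development.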